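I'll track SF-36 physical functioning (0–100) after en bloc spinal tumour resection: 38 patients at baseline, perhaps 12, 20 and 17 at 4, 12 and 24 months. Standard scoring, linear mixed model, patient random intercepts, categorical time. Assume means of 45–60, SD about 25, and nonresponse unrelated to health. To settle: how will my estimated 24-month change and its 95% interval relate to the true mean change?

Consider what a patient brings to each questionnaire. Before surgery, pain or weakness limits walking and stairs. At four months she is still recovering, and by 24 months she has probably settled near her longer-term function. She describes her current limitations, so the score captures the state you want, and categorical time lets her dip and recover without imposing a straight line.

She can only score between 0 and 100, which could skew residuals or shrink their variance. To distort your interval materially, many patients would need to pile up at a boundary, or the spread would need to differ sharply between visits. Your means sit at least 1.6 SDs from either limit, with similar spread throughout. A few people will reach the floor or ceiling, but inference about a mean tolerates that well.

She might also miss a visit because of recurrence, which would flatter the results, but your assumption of nonresponse unrelated to health excludes that. Her absence then costs only precision, and her other scores still contribute.

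Your estimate should therefore be essentially unbiased, and the interval should cover the true mean change close to 95% of the time, using REML with Kenward–Roger or Satterthwaite degrees of freedom. Assuming a within-patient correlation of about 0.5, the standard error will be roughly 5.5 to 6 points, giving an interval of roughly ±11 to 12. A true 20-point change should show clearly, whereas a 5 to 10 point change will usually leave zero inside the interval.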